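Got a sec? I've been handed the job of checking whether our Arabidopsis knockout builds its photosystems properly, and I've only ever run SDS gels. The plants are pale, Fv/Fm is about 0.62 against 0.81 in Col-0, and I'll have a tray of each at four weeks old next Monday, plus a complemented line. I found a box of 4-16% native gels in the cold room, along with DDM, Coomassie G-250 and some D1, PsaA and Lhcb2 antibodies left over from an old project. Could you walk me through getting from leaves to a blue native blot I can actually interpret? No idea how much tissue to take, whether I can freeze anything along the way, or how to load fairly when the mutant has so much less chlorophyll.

I'd isolate thylakoids from all three lines, solubilize in 1% DDM and load equal protein. Equal chlorophyll would overload your pale mutant and could hide a loss.

Take 1 to 2 g of leaves per prep, with three independent pools per line. Working cold in dim light, blend in 50 mM HEPES pH 7.5, 330 mM sorbitol, 2 mM EDTA and 1 mM MgCl2. Filter through Miracloth, spin at 4,000 g for five minutes, then wash in buffer without sorbitol. Resuspend in 25 mM Bis-Tris pH 7.0 with 20% glycerol, and measure protein and chlorophyll. You can now snap-freeze single-use aliquots for storage at -80°C.

Dilute Col-0 to 1 mg/mL chlorophyll and match the others to its protein concentration. Add an equal volume of 2% DDM, leave ten minutes on ice and spin at 18,000 g for 15 minutes. Add a tenth volume of 5% G-250 to the supernatant. Load Col-0 at 2 µg chlorophyll for blots or 5 to 8 µg for visible bands. Include 50% and 25% Col-0 lanes to estimate losses.

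Check the gels' expiry, then run cold at 150 V in 50 mM Bis-Tris, 50 mM Tricine, assuming they're Bis-Tris gels. Start with 0.02% G-250 in the cathode buffer, dropping to 0.002% a third of the way down. Photograph the gel, soak in transfer buffer with 0.1% SDS for 15 minutes and wet-transfer to PVDF. Destain in methanol, rinse and block, using one blot per antibody.

From the top, expect PSII supercomplexes, PSI with PSII dimer, PSII monomer, CP43-less PSII and LHCII trimers. D1 shifting into smaller complexes, with more free Lhcb2, suggests impaired PSII assembly or repair, while PsaA shows whether PSI is affected too. The complemented line should resemble Col-0. Run an SDS blot alongside to distinguish less protein from less assembly, and practise on spare Col-0 first.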